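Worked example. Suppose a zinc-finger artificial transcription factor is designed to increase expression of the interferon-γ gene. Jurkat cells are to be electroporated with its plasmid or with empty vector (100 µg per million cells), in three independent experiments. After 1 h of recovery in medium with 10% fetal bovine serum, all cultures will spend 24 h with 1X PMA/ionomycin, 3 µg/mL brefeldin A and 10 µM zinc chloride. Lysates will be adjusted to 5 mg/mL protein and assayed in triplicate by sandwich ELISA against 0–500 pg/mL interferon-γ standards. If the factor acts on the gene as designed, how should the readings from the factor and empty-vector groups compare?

The ELISA responds to interferon-γ protein in the lysate, whatever caused its production. Brefeldin A blocks secretion, so newly made cytokine accumulates in the cells and the lysate is the appropriate fraction to measure.

PMA/ionomycin can induce interferon-γ by itself, which might seem to inflate the factor's apparent effect. However, both groups receive the same stimulation, as well as the same DNA load, pulse and zinc. An inactive factor would leave both at about the same stimulated baseline. Stimulation could hide a real effect if it already drove the gene near its maximum, but Jurkat cells are modest interferon-γ producers compared with primary effector T cells, so room for an increase is likely.

The heavy DNA dose and 24 h of brefeldin A will also cost viability, and only some survivors will express the factor. These effects dilute the difference without ordinarily reversing it. As an illustration, a fivefold increase in 30% of the cells would give a 2.2-fold increase in the lysate. Erasing the difference would require very poor delivery or substantial toxicity specific to the factor, and nothing given suggests either.

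Finally, the standards reach 500 pg/mL, equivalent to 100 pg per milligram of protein in undiluted lysate. Readings above that could compress the difference, but this would be evident on the plate and is remedied by dilution.

If the factor works as designed, its lysates should read higher than the empty-vector lysates at equal protein across the three experiments. The empty-vector value represents the stimulated baseline, and the excess is attributable to the factor under stimulated conditions. The size of that excess will depend on transfection efficiency and the factor's potency.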